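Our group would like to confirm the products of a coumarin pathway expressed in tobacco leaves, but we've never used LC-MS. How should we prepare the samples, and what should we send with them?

A simple extract in 80% methanol works for most coumarins. Check the facility's submission requirements first, and ask to run one expressing sample and one control as a pilot.

For transient expression, harvest about five days after infiltration, using four to six separate plants per construct. Include empty vector controls treated identically, because tobacco makes its own scopoletin and scopolin, especially under stress. Freeze the tissue in liquid nitrogen, grind it cold and weigh about 100 mg per tube, recording each weight. Add 1 mL of 80% LC-MS grade methanol in water, vortex, sonicate for 15 minutes and spin at full speed for 10 minutes. Pass the supernatant through a 0.2 micrometre PTFE filter into amber vials, since some coumarins are light sensitive. Avoid detergents, which suppress the signal. Store at minus 20 °C or colder and ship on dry ice.

Send about 200 microlitres of each extract, a blank extracted without tissue, and a pool of all the samples. Include authentic standards of your products and intermediates, at about 1 mg/mL in methanol, packed separately. Confirmation needs matching retention time and fragmentation, because many coumarins are isomers. Without standards, accurate mass and MS/MS give only a tentative identification.

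Add a sample sheet with weights, solvent, constructs and any substrate fed, plus the pathway and each expected compound's formula. Ask for high resolution LC-MS/MS in both ion modes, on a C18 column with a water and acetonitrile gradient containing 0.1% formic acid. If you later need to quantify trace products, a targeted triple quadrupole method is better, with an internal standard such as 4-methylumbelliferone added at extraction.

Ask them to search for glucosides and malonylglucosides too, at 162.053 and 248.053 above each expected mass. Tobacco readily adds sugars to hydroxylated coumarins, so a working pathway can yield very little free product. Keep spare powder at minus 80 °C so you can check this with a beta-glucosidase digest.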